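When does counting more stop helping? I've been reading about pollen viability, where stained blobs, probably leaked cytoplasm, get counted as healthy grains. Some varieties have more blobs than others, so extra images only firm up a false difference.

Likewise, in bacterial cultures being burst by viruses, mutants with no biofilm matrix can form clumps that image analysis accepts as biofilm. Extra wells won't expose their defect. Both methods let resemblance stand in for identity.

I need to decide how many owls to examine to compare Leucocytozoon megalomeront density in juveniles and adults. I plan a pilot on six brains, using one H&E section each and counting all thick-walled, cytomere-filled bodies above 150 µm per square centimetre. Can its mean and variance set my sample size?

My count rests on resemblance too. My version of the blobs and clumps would be ordinary meronts jammed into a vessel, mimicking a megalomeront of about 300 µm. They would raise the pilot mean, and I'd size the study for a mixture. With so few described, I can't guess their share at either age.

I'll classify the pilot objects first. Each gets smooth muscle actin staining on an adjacent section, and a search for lining cells, erythrocytes inside an intact wall, and vascular branches. Where these agree, it's a cluster. One enlarged host cell with a central body is a megalomeront, and anything else is undetermined. Then I'll calculate sample size from confirmed megalomeronts, and again with the undetermined ones added.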